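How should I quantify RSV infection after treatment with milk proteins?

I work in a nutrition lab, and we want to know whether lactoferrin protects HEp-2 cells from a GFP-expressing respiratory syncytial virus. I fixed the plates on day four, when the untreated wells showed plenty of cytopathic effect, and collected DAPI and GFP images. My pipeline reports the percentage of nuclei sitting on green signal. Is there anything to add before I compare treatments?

Best answer: Add a syncytium measurement that ignores GFP. RSV fuses and kills cells, and dying syncytia may go dark while still attached, so your worst-hit wells could score as lightly infected. Group tightly packed DAPI nuclei into clusters, tuning spacing and size to catch hand-marked syncytia but almost nothing in equally dense uninfected wells. Report cluster count and area beside GFP area and total nuclei. The evidence for this fading comes from mouse hepatitis virus, so overlay your masks to see how many syncytia lack GFP in each treatment.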